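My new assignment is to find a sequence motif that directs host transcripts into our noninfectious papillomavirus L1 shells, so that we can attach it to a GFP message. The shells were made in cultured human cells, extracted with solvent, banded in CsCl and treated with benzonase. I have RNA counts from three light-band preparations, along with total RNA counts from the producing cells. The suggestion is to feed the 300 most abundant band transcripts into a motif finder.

I should first rebuild the input list from enrichment over a capsid-free preparation collected at the same gradient position. Cellular RNA can come through solvent, CsCl and benzonase without shells, and in a light band it may dominate. The top 300 could give me a convincing motif for surviving purification. Dividing by total cellular RNA would not fix that, because those survivors would still look enriched.

This is my order of work.

1. I will set up three fresh pairs of producing and mock-transfected cultures with equal cell numbers, so that batch differences do not masquerade as packaging.
2. I will align the tubes and draw each mock at the height of the light band, visible or not. Dialysis, digestion, extraction and sequencing will be identical, and I will record yields.
3. Using edgeR, I will keep transcripts above 1 count per million (CPM) in at least two samples. Candidates will need a particle-to-mock ratio of at least eight, a Benjamini–Hochberg adjusted p below 0.01 and mean particle log2 CPM above 0.5. Hits between mock replicates will mean tightening those cutoffs.
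4. Since CPM gives only proportions, I will check candidates and rRNA by RT-qPCR on equal fraction volumes.
5. I will examine both fractions by electron microscopy, scoring at least 100 particles per shell preparation, and reband. A sharp drop in RNA per unit of L1 would suggest carryover.
6. I will test whether opening the shells makes candidates nuclease-sensitive, giving the mock the same treatment.
7. Only then will I search for motifs, comparing candidates with unenriched transcripts of similar length, composition and cellular abundance. Total RNA from both cultures will reveal induction.

I do not know how large the background is in our cells until I measure it. If too few candidates remain to support a motif, I will report that.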